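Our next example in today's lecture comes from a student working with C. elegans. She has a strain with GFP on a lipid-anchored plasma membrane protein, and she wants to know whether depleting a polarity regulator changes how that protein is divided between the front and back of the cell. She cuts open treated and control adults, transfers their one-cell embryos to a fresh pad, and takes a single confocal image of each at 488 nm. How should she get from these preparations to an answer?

With a green reporter in worms, ask first what else in the field glows. In the adult intestine, granules fluoresce strongly enough to bury a weak tag. When that happens and the reporter is anchored in a membrane, a brief exposure to 95°C water can clear the view. But look at her specimen. A one-cell embryo has no intestine and has not yet made gut granules, and the mother's gut was left behind at dissection. Heating has nothing to solve here, so she should image live in the ordinary way.

First, she mounts the embryos in egg buffer on a thin agarose pad, taking care not to crush them.

Second, she picks one stage, such as pronuclear meeting, because polarity changes over the cell cycle. She identifies the anterior by a landmark independent of her reporter, usually the polar bodies.

Third, she chooses laser power and gain that saturate no pixels, and keeps them constant for both groups. She focuses on the middle of each embryo and images treated and control samples in the same session.

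Fourth, she images some untagged embryos at those settings. They give her the baseline from the detector and from the embryo's own faint fluorescence.

Fifth, with the file names coded, she traces the membrane with a line of constant width and takes the mean intensity over the anterior third and the posterior third. She calculates (anterior − baseline)/(posterior − baseline). A value of one means an even distribution, and a value above one means anterior enrichment.

Finally, she repeats the experiment on separate days, plots one ratio per embryo, and compares the groups on a log scale, allowing for day and for embryos that share a mother. If depletion brings an uneven ratio toward one, that supports a role for the regulator in maintaining or establishing the asymmetry.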